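Veterinary laboratories separate two types of Campylobacter fetus by whether they release hydrogen sulfide, which blackens a test strip. At the customary three days, sluggish producers have left no mark and get the wrong label. By five, most have declared themselves.

Now take cancer cells given an inhibitor of the enzyme MTAP. Some lines look resistant at six days, when a familiar line already responds, yet are highly sensitive at twelve, possibly because they compensate at first. In both cases, quick responders set everyone's deadline.

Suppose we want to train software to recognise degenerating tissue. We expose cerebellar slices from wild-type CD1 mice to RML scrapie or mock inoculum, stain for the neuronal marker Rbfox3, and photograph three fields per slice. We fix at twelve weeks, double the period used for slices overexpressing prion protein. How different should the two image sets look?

Our date also descends from a quick responder, and until a slow process shows, it looks like no process at all. The overexpressing tissue is the familiar cell line, and our slices are the sluggish bacteria. Expect much the same staining in both sets, so that the software learns from images wrongly labelled as degenerating.

No analogy gives us the right date. These slices happen to follow roughly the living mouse's timetable: prion load levels off near day 77, but neuronal and synaptic loss becomes detectable only from about day 140. That timing rests on limited evidence, so verify it locally. Good cultures survive 168 days. Collect training images on days 140 and 168, and confirm loss against age-matched mocks before labelling any set as damaged.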